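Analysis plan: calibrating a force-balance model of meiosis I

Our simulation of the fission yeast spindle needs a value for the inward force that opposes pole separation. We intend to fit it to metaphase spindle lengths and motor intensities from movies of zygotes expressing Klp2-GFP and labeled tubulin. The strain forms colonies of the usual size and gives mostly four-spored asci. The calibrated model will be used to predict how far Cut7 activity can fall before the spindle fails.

A motor fusion can support normal growth and sporulation while doing only part of its job in meiosis I. For Klp2, partial loss should lengthen the metaphase spindle and may occasionally delay bipolarity. A fit to such lengths would tend to underestimate the native inward force, and the error would pass into the predicted Cut7 threshold however good the fit looked. We will therefore decide which measurements are usable before fitting.

1. **Define the defects.** We will record long metaphase spindles and score delayed bipolarity directly from the images.
2. **Add matched controls.** Klp2-GFP and untagged Klp2 strains with the same tubulin label will be filmed in rich-medium mitosis, in mitosis on the mating pad and in meiosis I. This separates medium from division type. Mitotic dynamics may also be altered.
3. **Record whole divisions.** We will acquire one stack per minute for three to four hours, including spindle breakdown.
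4. **Compare by phase.** Assembly, metaphase plateau and anaphase elongation will each be compared for duration, length, velocity and defect frequency under identical conditions. Roughly 20 cells per group will reveal large shifts. A defect absent from n cells could still occur at about 3/n.
5. **Restrict the inputs.** This step matters most. Lengths and velocities for every affected phase will come from untagged zygotes. Intensities will come only from a phase that matches the control, and we will not presume that assembly does. If none matches, we will try another tag.
6. **Normalize the signal.** Motor density will be the integrated, background-subtracted GFP line scan divided by the equivalent tubulin value, both from sum projections.

Because a partly functional fusion may not accumulate at native levels, we will vary the density input and report how the threshold moves. Evidence on this problem covers only a few constructs, so we will not borrow a correction factor.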